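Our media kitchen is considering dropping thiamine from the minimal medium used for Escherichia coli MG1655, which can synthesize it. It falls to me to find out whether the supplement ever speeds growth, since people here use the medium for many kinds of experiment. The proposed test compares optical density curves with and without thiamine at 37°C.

I should include 30°C before anyone changes the recipe, because testing only near the optimum can miss a vitamin's benefit. The known case is Staphylococcus aureus JE2 in biotin-depleted Tris minimal succinate: 4 nM biotin removes about a third of the doubling time at 30°C, with no detectable gain at 37°C.

Even that result varies among labs, so for thiamine in E. coli, cooling is just a first thing to try. I'll check by splitting one washed, dilute culture between zero and our usual thiamine dose, in triplicate at both temperatures, and let all four doubling times decide.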